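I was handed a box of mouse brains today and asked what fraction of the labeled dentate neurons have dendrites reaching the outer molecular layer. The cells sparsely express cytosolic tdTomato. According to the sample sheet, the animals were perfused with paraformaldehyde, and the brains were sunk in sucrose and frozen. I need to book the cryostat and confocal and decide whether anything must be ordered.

Could the red signal escape when my sections thaw? That happens in unfixed tissue, where freezing damages membranes and soluble reporters disappear during air-drying. If I were choosing cells by shape for laser capture from such tissue, I would want a multipass membrane fusion like eNpHR3.0-YFP. But these animals received paraformaldehyde before anything was frozen, so the tdTomato is already crosslinked in place. I have no reason to order another construct. I will cut thick sections, collect confocal stacks and score the dendrites in the ordinary way.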